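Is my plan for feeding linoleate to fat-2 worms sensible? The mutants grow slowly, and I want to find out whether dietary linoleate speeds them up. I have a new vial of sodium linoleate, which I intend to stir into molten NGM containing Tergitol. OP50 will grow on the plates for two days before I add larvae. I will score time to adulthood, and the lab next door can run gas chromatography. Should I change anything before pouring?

Your plan is sound, and the sodium salt is suitable. Chemical form is a concern when lipid is mixed into bacteria immediately before seeding. In that procedure the free acid, and probably its salt, can miss a rescue that the methyl ester would reveal. You are casting the salt into agar with detergent and growing the lawn on it. That is a separate, established method in which the bacteria incorporate the fatty acid as they grow, and the worms then eat them.

1. Autoclave NGM containing 0.1% Tergitol NP-40 and cool it to about 55°C. Add the usual salts, buffer and cholesterol, keeping these identical across batches.
2. Make a fresh 100 mM solution of sodium linoleate in sterile water. Limit its exposure to air and light, because it oxidizes.
3. Stir it into the agar. A reasonable starting dose is 0.1 mM, which takes 1 mL of stock per litre. Pour control plates with the same detergent and water alone.
4. Let the plates dry in the dark, seed them with OP50, and allow your two days of growth at room temperature, still in the dark.
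5. Put synchronized mutant and wild-type L1 larvae on separate plates of each kind. Grow them at one temperature and record when they reach adulthood, repeating with independently poured batches.
6. Collect some adults, wash away the bacteria thoroughly, and have your neighbours measure their fatty acid composition.

If growth improves relative to the detergent controls, you can conclude that linoleate or something made from it supports growth. If it does not, the fatty acid profile will tell you whether the dose needs adjusting.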